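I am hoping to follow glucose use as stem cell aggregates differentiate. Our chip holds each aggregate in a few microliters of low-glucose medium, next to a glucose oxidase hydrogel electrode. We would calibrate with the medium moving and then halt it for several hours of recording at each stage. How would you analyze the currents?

Most people would divide by the flow calibration slope. In a resting drop, however, the enzyme's hydrogen peroxide can build up and add current, concealing part of the uptake.

Give every run aggregate-free drops and enzyme-free hydrogel electrodes. Provided those electrodes show little current and the blanks read correctly once evaporation is accounted for, simple division is fine.

Should peroxide be prominent, start by trying to model it. Bracket the run with calibrations, fit volume to V(t) = V0 − E·t, and fit net current with I·V(t)/V0 = a·exp(−kP·t) + c·exp(−k·t). This requires a well-mixed drop, a linear sensor, first-order uptake and real exponents.

If the faster rate does belong to glucose, it is k, and the amount remaining is N = C0·V0·exp(−k·t). The other, kP, is then peroxide clearance. Uptake is (k − kE)·N, where kE ≈ S/(F·V0) for a coating collecting half its peroxide, S is the slope and F is Faraday's constant.

At each stage, assay glucose in a few timed harvests, and claim a metabolic shift only when the assay supports it.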